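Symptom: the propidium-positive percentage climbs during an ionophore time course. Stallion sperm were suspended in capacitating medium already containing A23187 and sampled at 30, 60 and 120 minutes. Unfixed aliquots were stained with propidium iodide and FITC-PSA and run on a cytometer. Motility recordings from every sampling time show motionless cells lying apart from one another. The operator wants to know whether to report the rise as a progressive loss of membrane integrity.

The standard practice is to stain unfixed sperm and gate single cells, and its weakness is that anything in a clump goes uncounted. This matters when sperm are swimming in capacitating medium, because the motile cells adhere by their heads. Viability can then read some 20–30 points low, and total acrosome reaction reads high. Such samples need a fixable viability dye, followed by fixation and disaggregation.

In this time course, the sperm are immobile and separate at every point being compared. No living population is hidden in aggregates, so live staining is appropriate. Complete the analysis in the normal way.

1. Confirm that all aliquots had the same sperm concentration, dye concentrations and staining time, and that they were protected from light and acquired promptly.
2. Set compensation with unstained and single-stained controls, and locate the propidium-positive population with killed sperm.
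3. Select sperm by forward and side scatter, exclude debris, and apply one singlet gate to all files.
4. Score propidium-negative events as membrane-intact.
5. Score propidium-negative, PSA-positive events as live reacted. These cells have not been permeabilized, so the lectin reaches the acrosomal contents of a living sperm only after the acrosome opens.
6. Tabulate intact, total reacted and live reacted percentages with motility, and compare times within each ejaculate.

Expect membrane integrity to exceed motility, possibly by a wide margin. Ionophore can stop a sperm without rupturing it, so a gap in that direction is no fault. It also means that the live reacted cells should be described as immotile.

If the routine controls are satisfactory, report the rise as a loss of membrane integrity during incubation with ionophore. There is no need to repeat the run with another preparation. Reconsider only if a later experiment adds a motile group in this medium, such as a vehicle control.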